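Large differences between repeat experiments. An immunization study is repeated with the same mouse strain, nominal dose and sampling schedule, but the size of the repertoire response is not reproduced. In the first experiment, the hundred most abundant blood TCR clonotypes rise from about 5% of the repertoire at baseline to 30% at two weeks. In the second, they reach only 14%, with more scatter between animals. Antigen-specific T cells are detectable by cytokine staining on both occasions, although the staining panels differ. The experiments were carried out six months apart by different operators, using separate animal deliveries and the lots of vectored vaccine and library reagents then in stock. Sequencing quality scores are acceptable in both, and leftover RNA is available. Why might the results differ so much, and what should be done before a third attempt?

My best bet is a lower effective vaccine dose in the second experiment, but too much changed to be sure. I would consider these causes in order:

1. Vaccine potency or delivery differed. Equal particle counts can hide different infectious titers, and inconsistent injection would explain the scatter. Titer both lots side by side, check transgene expression, and compare thawing and injection practices. Compare purity too, since the top hundred clonotypes can include responses to the vector and possibly to producer cell residues.

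2. Library preparation or analysis differed. Low input or PCR bias can inflate top clone frequencies despite good quality scores, so the 30% could be the wrong figure.

3. The animals differed. Check age, sex, supplier, health reports and whether responses cluster by cage.

First, reanalyze both datasets with one pipeline at equal UMI counts, or equal reads if there are no UMIs. If the gap persists, remake libraries from both experiments' RNA in one batch with equal input. A gap that closes was technical, while one that remains points to the vaccine, animals or sample collection. The cytokine results cannot settle this because the panels differ.

For the third attempt, reserve one titered lot in single-use aliquots, and use one operator, one staining panel, a reference RNA and vector-only controls, randomized across cages. Match those controls for production and dose and sequence them at both time points, since only expansion beyond theirs supports an antigen effect. Size the groups using the second experiment's variance. If the cause remains unclear, first run a small pilot crossing lot with operator.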